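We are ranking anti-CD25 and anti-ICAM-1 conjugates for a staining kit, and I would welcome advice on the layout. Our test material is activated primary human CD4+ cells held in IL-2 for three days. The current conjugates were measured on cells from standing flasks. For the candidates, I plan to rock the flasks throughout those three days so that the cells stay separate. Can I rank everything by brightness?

That ranking could make good candidates look weak. Prolonged gentle rocking can leave activated CD4+ cells with less surface CD25 and ICAM-1, even when fed IL-2, so expect less antigen to stain. Test every conjugate on aliquots of one culture. Before adopting rocking, divide each donor's cells between matched rocked and standing flasks. Stain with your current conjugates on days zero, two and three, then calculate log2(rocked/standing) from live-cell median intensities. Negative values reveal a lower baseline caused by culture conditions. Experience differs among laboratories, so confirm this in your flasks.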